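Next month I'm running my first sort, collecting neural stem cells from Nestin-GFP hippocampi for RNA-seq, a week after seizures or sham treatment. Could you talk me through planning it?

Plan around GFP plus other markers, because seizures can induce nestin in reactive astrocytes, changing what you collect.

1. Pilot both conditions, with wild-type and staining controls. Check sections for GFP outside the subgranular zone.
2. Allow four to six replicates per group, pooling mice if needed and balancing groups across sort days.
3. Microdissect dentate gyri, digest with papain for 20 to 30 minutes at 37°C, and remove debris.
4. Sort live GFP-positive singlets through a 100 micron nozzle, excluding CD45, CD31, O4 and PDGFR-alpha. Prominin-1 improves enrichment, though astrocytes may remain.
5. Collect matched numbers, ideally 500 or more, directly into lysis buffer for a low-input kit, and freeze immediately.

If the pilot populations differ substantially, choose single-cell RNA-seq to help separate changes in composition from changes in expression.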